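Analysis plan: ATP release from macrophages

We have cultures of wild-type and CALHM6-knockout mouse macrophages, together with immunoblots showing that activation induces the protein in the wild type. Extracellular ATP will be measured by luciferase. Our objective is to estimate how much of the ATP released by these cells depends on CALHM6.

The primary endpoint will be ATP accumulated over three hours at 37°C in normal calcium-containing medium. Resting cells will receive 50 µg/ml poly(I:C), 100 ng/ml LPS and 1 mM ARL 67156 together, the last to limit ATP breakdown. Controls will receive inhibitor alone, and no medium will be changed during collection. We will subtract the knockout's stimulation-induced increase from the wild type's.

We will not use brief calcium removal. Although it opens CALHM1, it yields no detectable release through even abundant CALHM6, which probably remains intracellular until recruited to the surface.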